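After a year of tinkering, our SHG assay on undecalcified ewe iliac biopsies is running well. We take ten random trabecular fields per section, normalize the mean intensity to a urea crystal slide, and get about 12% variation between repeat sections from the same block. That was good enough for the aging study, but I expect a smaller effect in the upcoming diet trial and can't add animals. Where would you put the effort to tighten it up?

I would put it into sampling, since ten fields capture little of the variation in trabecular orientation. First split your existing variance into animal, section, field and session. If animal differences dominate, tightening the assay will gain little.

1. If fields dominate, take 20 to 30 on a systematic grid, measuring only within a bone mask.
2. If sections dominate, average three well-spaced levels, which should bring 12% to about 7%.
3. If sessions dominate, replace urea with fixed fields on a stable bone section, since urea signal depends strongly on crystal size and orientation.

Measure osteoid separately. In thin sections its deep layer can outshine mineralized bone, so the mean can shift with how much forming surface you sample. Check your mask against a backscattered electron mineral map of the same section.

Use circular polarization if you don't already, and balance diet groups within sessions. If the trial allows, take a baseline biopsy from the opposite crest, because adjusting for each ewe's starting value could help most of all.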